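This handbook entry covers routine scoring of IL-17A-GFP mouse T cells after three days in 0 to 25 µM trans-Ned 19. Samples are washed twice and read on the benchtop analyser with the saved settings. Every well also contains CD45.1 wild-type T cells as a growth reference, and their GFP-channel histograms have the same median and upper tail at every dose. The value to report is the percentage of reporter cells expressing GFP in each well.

Use one GFP gate for the whole plate. Separate gates for each dose are needed when trans-Ned 19 brightens GFP-negative cells, which it can do even with the UV laser off. Here the wild-type cells share the drug and handling with the reporters and show no shift, so the compound is not carrying negative cells over the cutoff.

1. Select live, single CD4+ cells, since dead cells and aggregates distort fluorescence measurements.
2. Separate the reference cells from the reporters by CD45.1 staining, so that they do not dilute the reported percentage.
3. Set the cutoff at the 99.5th percentile of the reference cells in the vehicle wells. This allows about 0.5% false positives throughout the plate.
4. Copy that gate to all reporter populations, because their background is the same.
5. Record the positive percentages without further correction, and list cell growth beside them, since the drug can slow division.

This procedure covers the stated doses, washes and analyser settings, which are the conditions under which the reference histograms coincide.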